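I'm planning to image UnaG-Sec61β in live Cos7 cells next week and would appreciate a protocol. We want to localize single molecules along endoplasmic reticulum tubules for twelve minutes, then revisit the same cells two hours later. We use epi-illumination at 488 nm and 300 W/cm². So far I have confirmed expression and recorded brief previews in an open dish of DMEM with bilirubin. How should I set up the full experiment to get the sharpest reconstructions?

The most important change is to add an oxygen scavenger alongside your bilirubin. An open dish seems kinder, but in air UnaG turns off around five times sooner, leaving many events too faint to find. Twelve minutes of that light could also stop movement inside unprotected cells. With both additives, expect continued blinking, more photons per event and survival beyond your two-hour visit.

Make your base from high-glucose DMEM without phenol red, with 2% w/v glucose and 75 mM HEPES at pH 8 to counter acidification. At the microscope, add catalase to 400 µg/mL, glucose oxidase to 560 µg/mL and bilirubin to 0.3 µM, and use a generous volume.

Exposures longer than 150 ms should collect roughly a thousand photons per event, although moving tubules may require faster frames. Reduce bilirubin if emitters overlap. Counts will probably drop by about half before levelling off.

Confirm the photon gain against a dish lacking enzymes. Afterwards, replace the buffer with growth medium and compare exposed and unexposed cells for organelle motion and viability staining. Frozen cells can look intact, and survival alone does not establish normal physiology.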